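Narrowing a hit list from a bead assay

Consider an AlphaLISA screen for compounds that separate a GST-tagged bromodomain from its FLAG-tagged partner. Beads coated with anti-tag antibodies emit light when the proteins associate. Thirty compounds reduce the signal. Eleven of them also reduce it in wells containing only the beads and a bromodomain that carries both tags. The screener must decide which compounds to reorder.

All thirty remain candidates for now. The second assay still contains the bromodomain, so it can respond to a real ligand. GST dimerises, and a ligand might change the signal passing between associated molecules, although this mechanism is unproven.

The deciding experiment uses GST-FLAG with no bromodomain. Titrate the dual-tagged bromodomain to match the screening signal, then use GST-FLAG at that concentration with identical beads and buffer. Run dose responses in all three assays, converting each signal S to percent inhibition as 100 × (Svehicle − Scompound) / (Svehicle − Sbackground).

Reject compounds that inhibit GST-FLAG near their screening potency. Reorder the rest, treating those that inhibit the dual-tagged bromodomain as candidate binders. Measure binding to GST-free bromodomain by surface plasmon resonance, including compounds flat in both controls for comparison. Follow with co-immunoprecipitation of the native complex, normalised to recovered bait, and a cellular activity assay.

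These checks matter because the pattern's predictive value is unknown, and aggregation or denaturation of the bromodomain could also produce it.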